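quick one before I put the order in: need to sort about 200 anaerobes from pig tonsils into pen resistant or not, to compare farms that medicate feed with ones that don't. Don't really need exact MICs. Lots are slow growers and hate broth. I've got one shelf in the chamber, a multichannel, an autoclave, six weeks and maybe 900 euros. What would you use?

I'd use agar breakpoint screening. Order Brucella agar, haemin, vitamin K1, laked sheep blood (5%), benzylpenicillin and nitrocefin, which should fit your budget.

Pour plates at 0, 0.25, 0.5, 1 and 2 mg/L, adding fresh penicillin at 50°C. Fix your cutoff beforehand, for example growth at 0.5 mg/L. Spot 1 to 2 µL of McFarland 0.5 suspensions with the multichannel, about 30 per plate, so duplicates need around 70 plates, run in batches. Keep swarmers separate.

Read at 48 hours, extending only if the drug-free plate lags. Include Bacteroides fragilis ATCC 25285 and a susceptible control, and mix farms within batches.

Skip gradient strips, as 200 would swallow most of your money and they can read penicillin MICs too low in fastidious anaerobes, hiding resistance. Repeat borderline isolates on agar and cross-check with nitrocefin, though a negative doesn't exclude resistance. Compare within genera and treat the farm as your replicate.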